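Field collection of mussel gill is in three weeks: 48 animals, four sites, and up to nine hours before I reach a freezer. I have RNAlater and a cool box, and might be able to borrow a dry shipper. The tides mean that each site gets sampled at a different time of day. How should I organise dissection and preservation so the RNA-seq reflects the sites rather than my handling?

I would dissect on the shore straight into RNAlater and carry the tubes in the cool box. Nine hours is well within its limits. Your bigger risk is timing, because gill expression changes with both air exposure and time of day.

Sample every site at the same tidal stage and shore height, ideally just as the ebb uncovers the mussels. Check the tide tables now, since low water shifts by about 50 minutes a day and separate dates may bring the clock times closer. If you can, take six animals on each of two visits per site. Record time, temperature, salinity and time out of water. If site and hour remain tied together, no model can separate them, so treat differences in clock, metabolic and heat shock genes cautiously.

Take similar-sized animals one or two at a time, keeping collection to preservation under five minutes. Have the same person cut the adductor, snip the same gill region, blot it and submerge a piece under 5 mm thick (about 30 to 50 mg) in 1 mL of RNAlater. Take a duplicate, and clean tools between animals with bleach, water and ethanol. Keep some mantle for sexing and genotyping, since Mytilus species and hybrids can masquerade as site effects.

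Keep the tubes cool but unfrozen, hold them at 4°C for about 24 hours so the solution penetrates, then drain and store at -80°C. Extract in four batches of twelve, each with three animals per site, and prepare and sequence the libraries together.

The dry shipper is better if you also want proteins or metabolites, but only use it if you can have it, fully charged, for all four sites, as preservation method affects expression profiles.

This week, rehearse on a few spare mussels, including the nine-hour wait, and extract them. Judge the RNA by its trace, because mollusc 28S rRNA often splits on heating and can make RIN misleading.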